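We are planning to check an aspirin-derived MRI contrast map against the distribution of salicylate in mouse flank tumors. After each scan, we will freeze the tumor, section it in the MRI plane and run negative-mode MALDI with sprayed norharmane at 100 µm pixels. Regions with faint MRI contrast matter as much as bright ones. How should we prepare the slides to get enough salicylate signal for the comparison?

Most people would start with plain norharmane and then screen an additive at 1, 10 and 100 mM. With peracetic acid, that series would make you discard something useful. In mouse liver, kidney and at least one kind of tumor, 5 mM gives about 1.5 to 3 times the plain-matrix signal from spotted salicylate. Yet 1 mM barely helps, and 10 mM erases the gain, leaving half the plain signal or less in kidney and tumor. The 5 mM addition also raises signal in these tissues from aspirin-dosed mice, so begin there and confirm it in your model.

1. Cut adjacent sections from an undosed tumor and dry equal droplets of 1 mM salicylate on them. Equal loading keeps uneven drug delivery out of the comparison.
2. Make fresh norharmane at 10 mg/mL in 70% acetonitrile with 0.1% trifluoroacetic acid, both plain and with 5 mM peracetic acid.
3. Apply 20 passes at 70 °C, using a flow of 0.1 mL/min, a speed of 1000 mm/min and 2 mm track spacing. Aim for three independent sprays of each solution.
4. Check that the coating is even enough for 100 µm pixels. Crystals are smallest and look most uniform at 5 mM, which probably contributes to the gain, but let reproducible signal determine the dose.
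5. Acquire with identical settings and compare raw intensity at m/z 137.02. Accept 5 mM if its lead over plain matrix exceeds the variation between sprays.
6. If it falls short, verify the strength of the peracetic acid stock, then test 2, 3.5 and 7 mM against plain matrix. The precise optimum has not been located. Keep plain matrix if none of these improves on it.

If 5 mM wins, spray every MRI-matched section at that carefully measured concentration and register those ion maps to your scans.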